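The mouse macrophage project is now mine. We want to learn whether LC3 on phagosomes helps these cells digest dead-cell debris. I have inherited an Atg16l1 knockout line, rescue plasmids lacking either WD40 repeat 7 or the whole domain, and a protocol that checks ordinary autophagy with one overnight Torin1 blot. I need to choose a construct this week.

Picking the smaller deletion seems cautious, but a broken propeller can eliminate canonical lipidation and block FIP200 binding without touching its site. Even the milder whole-domain deletion can delay induction by hours and depress basal turnover, and an overnight blot could hide both.

I will make K490A instead and compare expression-matched lines at 0, 1, 3, 6, 12 and 24 hours, with and without bafilomycin. I will also compare untreated long-lived protein degradation. These expectations come from HeLa cells and other reports conflict, so I must test them in macrophages.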